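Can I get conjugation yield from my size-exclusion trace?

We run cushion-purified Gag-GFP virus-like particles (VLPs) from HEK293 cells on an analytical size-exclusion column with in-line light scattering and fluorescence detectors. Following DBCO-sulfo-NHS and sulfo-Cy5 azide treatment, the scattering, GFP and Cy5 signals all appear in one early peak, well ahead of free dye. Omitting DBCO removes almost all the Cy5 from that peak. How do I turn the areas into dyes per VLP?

Best answer: A trace like this arises when similarly sized particles elute together and each detector sums their contributions. Your peak includes extracellular vesicles, so the GFP can come from VLPs while nearly all the Cy5 comes from vesicles. Although both bud from the same cells, amine labelling can be so uneven that only about a twentieth of VLPs are detectably stained.

See whether vesicles could supply the entire area. Collect the peak and use nanoparticle tracking to find their fraction, f = 1 − GFP particles/scattering particles. Convert the Cy5 area, less the no-DBCO area, into molecules using standards, then divide by total particles to get M. Repeat with vesicles from mock-transfected cells to get E, keeping culture history, vesicle concentration and labelling conditions alike.

Your estimate per VLP is (M − fE)/(1 − f). If its propagated uncertainty includes zero, the trace does not demonstrate VLP labelling. Mock vesicles are only a proxy, so also image the collected fraction and count what proportion of GFP spots have Cy5 within about 200 nm.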